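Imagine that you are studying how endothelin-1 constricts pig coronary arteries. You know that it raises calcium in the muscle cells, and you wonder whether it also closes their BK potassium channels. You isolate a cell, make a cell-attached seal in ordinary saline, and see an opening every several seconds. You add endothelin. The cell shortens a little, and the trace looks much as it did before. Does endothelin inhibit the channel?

You cannot tell yet. Calcium opens BK channels, so your agonist may be pressing the accelerator and the brake together. Besides, a channel that hardly ever opens has very little activity to lose.

Many of you will suggest getting rid of the calcium. But then you have even fewer openings, and you may have disconnected the brake. Inhibition can run through cytosolic phospholipase A2 and the messenger 20-HETE, and that enzyme needs calcium. This risk is inferred from the mechanism, but it is a good reason to go the other way. Make calcium high first, keep it there, and only then give the agonist.

Here is how. Your bath contains, in millimolar, 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 5 HEPES and 10 glucose. Your pipette contains 145 KCl, 1.8 CaCl2, 1.1 MgCl2 and 5 HEPES. Both are at pH 7.4. Seal at room temperature, hold the pipette at zero millivolts, and take a baseline. Add the calcium ionophore ionomycin at one micromolar and let activity level off. Now add endothelin, with the ionomycin still there. Try three to five minutes per period, and go longer if neighboring segments disagree.

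To get NPo, multiply each number of open channels by the fraction of time spent at that level, and sum. Divide NPo with both drugs by NPo with ionomycin alone, and subtract from one. That is your fractional inhibition.

The evidence for this approach is narrow, so do your controls. Image calcium to verify that endothelin raises it no further. Run cells with endothelin alone for comparison, and with ionomycin plus vehicle for rundown. Watch unitary amplitude, because the cell's voltage is free to move. In other cells, give a receptor antagonist first, and judge the response against that cell's antagonist-plus-ionomycin plateau.

Finally, claim only inhibition under imposed high calcium. In a working artery, the same signal may simply stop BK activity from rising.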